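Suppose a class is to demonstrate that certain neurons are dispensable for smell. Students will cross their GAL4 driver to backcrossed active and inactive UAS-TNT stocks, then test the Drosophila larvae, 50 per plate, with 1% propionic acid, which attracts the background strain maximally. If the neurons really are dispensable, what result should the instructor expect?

The treatment and its dummy come from separate strains. Whenever that is so, the comparison includes everything those strains do differently, even before the treatment is switched on. A transgene might be faintly expressed without its trigger, or disturb the site where it sits. A disabled version cannot imitate a leak of working protein, and backcrossing keeps the insertion.

Here only the silenced larvae inherit the active TNT insertion. The instructor should therefore not count on equal scores. That group may be less attracted, and the class would conclude that dispensable neurons are needed.

The active UAS-TNT strain can apparently reduce attraction with no driver at all, even after backcrossing and at a dose that saturates the wild-type response. The cause is unproven and the size must be measured locally. Before the class, cross each TNT stock to the background strain, and test these larvae and those with driver and inactive TNT at several concentrations, including 5%. Adopt the lowest that attracts all three strongly and similarly. Have students run all four genotypes together, and accept a role for the neurons only if silenced larvae fall below both the inactive-TNT driver cross and active TNT alone.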